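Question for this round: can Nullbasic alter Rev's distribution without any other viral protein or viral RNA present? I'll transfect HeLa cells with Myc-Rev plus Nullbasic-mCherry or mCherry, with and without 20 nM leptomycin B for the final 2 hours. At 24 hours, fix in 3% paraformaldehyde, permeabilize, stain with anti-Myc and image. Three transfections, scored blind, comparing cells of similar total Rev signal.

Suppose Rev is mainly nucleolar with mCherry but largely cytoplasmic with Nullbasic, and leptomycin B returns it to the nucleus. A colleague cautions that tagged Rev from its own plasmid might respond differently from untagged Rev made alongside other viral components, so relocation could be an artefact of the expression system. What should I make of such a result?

The question is whether Nullbasic can move Rev when nothing else from the virus is present. Expressing Rev from its own plasmid is what makes that test possible, since supplying it from a provirus would bring back the components being excluded. Rev might behave differently during infection, but that is a separate question.

Could the tag or expression level produce the relocation? Both groups contain the same Myc-Rev, and in the mCherry control it is nucleolar, as functional Rev should be. The tag therefore isn't sending it to the cytoplasm on its own. Comparing cells with similar total Rev signal addresses overloading of import or nucleolar binding sites, while the mCherry control covers the fluorescent protein and cotransfection. For the tag to be responsible, a short epitope would have to create a specific response to Nullbasic while leaving Rev's normal localization intact, and nothing here suggests that. Blind scoring across three transfections also makes selective reading unlikely.

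Leptomycin B adds information about mechanism. It blocks CRM1, the export receptor that recognizes Rev's nuclear export signal. Nuclear return within two hours means that Rev can still be imported in the presence of Nullbasic and is not irreversibly trapped or aggregated in the cytoplasm. Its cytoplasmic accumulation depends on continuing export. That could reflect faster export, weaker nucleolar retention or somewhat slower import, and it doesn't require direct binding between the two proteins.

The colleague's caution does not change the reading for this round. Nullbasic is sufficient to shift Rev from the nucleolus to the cytoplasm in HeLa cells, in a CRM1-dependent manner, without any other viral protein or viral RNA.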